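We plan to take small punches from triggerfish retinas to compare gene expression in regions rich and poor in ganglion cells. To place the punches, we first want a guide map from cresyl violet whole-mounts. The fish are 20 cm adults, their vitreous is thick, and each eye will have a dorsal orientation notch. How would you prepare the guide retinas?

**Best answer:** Your map depends on a reagent getting through an overlying material. Where it gets through poorly, the target looks sparse. Proteomics has a similar problem: protein clumped on beads yields fewer identifications after a cool overnight digest than after a rapid hot one, possibly because the enzyme can't get into the clumps.

For you, the reagent is the dye and the covering is vitreous. Underlying cells can be missed, so you might punch a rich region and label it poor.

In these fish the gel can be most stubborn centrally and along the horizontal meridian, just where a streak lies. This probably explains maps with separate patches and a peak two to three times too low, even though their edges count normally. So clear the vitreous thoroughly, without scraping, and go over that band again before mounting and staining. Then compare its staining with the periphery. Dark, widely spaced cells mean low density, whereas faint areas mean missing data. Place punches between apparent patches only if those gaps recur in clean, evenly stained retinas.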